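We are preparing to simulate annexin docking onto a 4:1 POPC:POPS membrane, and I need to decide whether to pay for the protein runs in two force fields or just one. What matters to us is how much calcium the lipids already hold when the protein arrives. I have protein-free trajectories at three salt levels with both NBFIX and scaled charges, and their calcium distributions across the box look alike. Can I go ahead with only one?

Base that decision on direct contacts, because depth alone cannot separate lipid-held calcium from hydrated calcium beside it. Select the phosphate, ester carbonyl and serine carboxylate oxygens. Tally each ion within 0.325 nm of that selection once per frame, average, and divide by the total lipid number. Compare the models at matching bulk concentration, calculated as 55.5 M times the ion-to-water ratio far from the membrane. NBFIX binds much less on pure phosphatidylcholine, but with POPS it may match or exceed charge scaling. If your curves separate beyond their uncertainty, keep both models for docking.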